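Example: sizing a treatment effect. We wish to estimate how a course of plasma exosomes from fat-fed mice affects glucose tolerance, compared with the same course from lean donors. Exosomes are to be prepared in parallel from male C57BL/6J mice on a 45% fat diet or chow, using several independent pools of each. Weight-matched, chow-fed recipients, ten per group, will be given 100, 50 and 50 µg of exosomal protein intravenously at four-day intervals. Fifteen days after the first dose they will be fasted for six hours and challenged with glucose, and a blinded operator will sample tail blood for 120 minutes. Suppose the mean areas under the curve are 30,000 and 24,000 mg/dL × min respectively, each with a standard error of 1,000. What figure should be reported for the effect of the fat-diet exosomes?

The area under a glucose curve summarizes how high blood glucose rises and how long it stays elevated, so a larger area means poorer tolerance. Subtracting the lean-donor group's mean removes what the two groups share, including injections, fasting and handling.

Could the difference merely reflect one unusual preparation? That would be a concern with a single pool per diet, but several independent pools prepared in parallel make it unlikely. Weight matching and blinded sampling further support the comparison.

The effect is 30,000 − 24,000 = 6,000 mg/dL × min. Taking the stated errors as independent, its standard error is √(1,000² + 1,000²), or about 1,400. With 18 degrees of freedom, the 95% margin is about 2.1 times that, or roughly 3,000.

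We report that this course of fat-diet exosomes increased the glucose area by 6,000 mg/dL × min (95% confidence interval about 3,000 to 9,000), or 25%, relative to the same course from lean donors. This corresponds to blood glucose averaging 50 mg/dL higher over the two-hour test.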